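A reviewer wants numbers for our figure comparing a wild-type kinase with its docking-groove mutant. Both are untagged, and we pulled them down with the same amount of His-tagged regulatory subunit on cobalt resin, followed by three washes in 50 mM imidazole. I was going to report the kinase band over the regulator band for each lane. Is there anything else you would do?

First, run the regulator alone beside both mixtures, in independent repeats. A kinase that binds can improve the regulator's retention during washing. Wild type would then have the bigger denominator, and your ratio would flatter the mutant. This may not happen with your pair, but keep the ratio only if regulator recovery proves unaffected by kinase.

Otherwise, measure each kinase on resin lacking regulator, deduct that background, and report mutant over wild type at identical inputs. Give the reviewer the recovered regulator amounts in a separate panel.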